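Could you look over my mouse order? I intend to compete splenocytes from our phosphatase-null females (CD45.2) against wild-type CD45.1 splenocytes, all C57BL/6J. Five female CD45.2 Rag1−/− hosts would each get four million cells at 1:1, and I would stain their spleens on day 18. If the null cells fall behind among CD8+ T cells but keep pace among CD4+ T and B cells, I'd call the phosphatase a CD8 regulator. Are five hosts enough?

Order five more, and give them wild-type CD45.2 littermate cells mixed with the same CD45.1 preparation. Use females again, inject four million cells intravenously, and harvest both groups together.

The pattern you hope for appears without any mutation. When wild-type C57BL/6J splenocytes share a CD45.2 Rag1−/− host, the CD45.1 CD8+ cells lead severalfold in the day 18 spleen, and the CD4+ and B cells remain balanced. Those two lineages therefore cannot vouch for your CD8+ result.

Stain both starting mixtures. For every host, divide the final CD8+ CD45.2/CD45.1 ratio by its starting value and take log2. Should the littermate group move away from zero, try subtracting its mean from the null group's mean, treating the two effects as multiplicative.

"Do we actually know what gives the CD45.1 cells their edge?"

No, the cause is unsettled. They might respond weakly to the host's CD45.2 as foreign, or the strains might differ at other genes affecting growth or survival. You need the littermate group under either explanation, so put ten hosts on the order.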